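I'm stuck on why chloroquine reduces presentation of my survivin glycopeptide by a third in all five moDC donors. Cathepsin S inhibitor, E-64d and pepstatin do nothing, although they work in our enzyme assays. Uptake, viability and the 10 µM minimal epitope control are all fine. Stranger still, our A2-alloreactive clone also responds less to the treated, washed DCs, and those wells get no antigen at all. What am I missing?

Chloroquine is probably lowering surface HLA-A2 or otherwise making the DCs poorer stimulators. Your alloreactive clone needs no survivin processing, and 10 µM minimal epitope is probably saturating, which would hide the defect. That also fits the inactive protease inhibitors.

I'd check these in order.

1. Surface A2 can fall within hours, possibly because chloroquine disrupts recycling. Stain each donor's treated and vehicle DCs with BB7.2 and W6/32 when you would normally add T cells. If it drops, find a lower dose or shorter exposure that spares it. Failing that, report the response as chloroquine-sensitive, since A2 loss could explain little or all of it.
2. Chloroquine may be leaking onto the T cells, since DCs retain it through washing. Add supernatant from treated, washed DCs to an untreated coculture. If that inhibits, lightly fix the DCs and wash thoroughly before use.
3. Adhesion or costimulation may be reduced. Include ICAM-1 and CD86 in the stain, and shorten treatment if they fall.

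In the same experiment, titrate the minimal epitope tenfold from 10 µM to 1 pM on treated and untreated DCs. Read each glycopeptide response against its matching curve. If the shift explains the missing third, you needn't invoke processing. If a deficit remains, try bafilomycin to test acidification and a short pulse of 0.25 µM epoxomicin to test the proteasome.

Run each with the A2 stain, the alloreactive clone and a half-maximal epitope dose, and infer the route only from drugs that spare class I and viability.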